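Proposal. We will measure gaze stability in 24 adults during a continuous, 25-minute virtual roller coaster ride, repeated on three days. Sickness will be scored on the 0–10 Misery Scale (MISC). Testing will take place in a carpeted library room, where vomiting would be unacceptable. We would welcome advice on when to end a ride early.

Review. Whatever rule you adopt will use a severity rating to head off a later event. Such ratings put symptoms in order without timing them, so an apparently distant outcome may be seconds away. The obvious cutoff, mild nausea at MISC 6, looks four comfortable steps from vomiting. Yet under sustained physical oscillation, limited evidence suggests that about a quarter of repeatedly tested people retch or vomit within 30 seconds of reaching it. Nobody knows why, and headsets may differ, but assuming so could cost you the room.

Do not count on any margin once nausea begins. End the ride at the first rating of 5 or higher, or 4 if avoidance outweighs data, and have changes reported immediately. Neither cutoff is proven, so mention vomiting at consent and pilot somewhere washable, continuing to record after the headset comes off.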